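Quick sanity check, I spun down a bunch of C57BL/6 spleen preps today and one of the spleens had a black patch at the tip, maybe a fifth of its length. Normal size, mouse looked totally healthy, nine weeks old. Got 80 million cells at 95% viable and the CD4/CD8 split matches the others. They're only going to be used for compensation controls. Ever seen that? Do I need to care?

That sounds like splenic melanosis, and no, you don't need to care. It's a well-known, harmless finding in C57BL/6 and other pigmented mice, in which melanin-containing cells collect in the capsule and trabeculae, typically blackening one end of the spleen. It turns up in young, healthy animals, and your yield, viability and CD4/CD8 split are all just what you'd expect from a normal spleen.

Go ahead and use the cells for compensation. As with any prep, take the positive and negative populations for each control from the same cells so their autofluorescence matches. If you want reassurance before pooling, run a little unstained sample beside one from another spleen and check that scatter and background overlap.

Jot it down in the mouse record, but there's no need for histology or a call to the vet. A dark patch would only deserve a closer look if the spleen were also enlarged or lumpy, or the mouse were unwell.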